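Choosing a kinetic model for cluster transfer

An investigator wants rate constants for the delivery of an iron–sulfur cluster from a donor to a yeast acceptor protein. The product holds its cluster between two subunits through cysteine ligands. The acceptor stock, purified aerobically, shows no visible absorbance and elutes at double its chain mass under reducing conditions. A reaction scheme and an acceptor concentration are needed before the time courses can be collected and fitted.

Most people would halve the subunit concentration and fit transfer into an empty dimer. Yet an invisible metal may be holding that dimer together, so the rates could describe metal displacement.

Establish the acceptor's state first. Incubate overnight in 100 mM dipicolinic acid and compare its size with untreated stock. Check whether a folded cysteine-to-alanine variant is monomeric, and whether anaerobic reconstitution restores wild-type dimers. If all three indicate cluster-driven pairing, use stripped, chelator-free monomer and model two monomers per cluster. Because precedent is sparse, confirm metal loss by elemental analysis.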